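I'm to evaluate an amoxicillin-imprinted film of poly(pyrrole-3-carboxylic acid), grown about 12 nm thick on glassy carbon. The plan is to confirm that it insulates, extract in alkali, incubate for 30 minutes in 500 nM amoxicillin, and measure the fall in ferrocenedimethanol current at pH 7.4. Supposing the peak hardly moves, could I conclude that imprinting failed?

I'd be inferring that nothing had been obstructed from a signal that may need very little access. When an output has capacity to spare, much of what supports it can vanish unnoticed. Immunologists meet this when a drug lowers a cell's antigen-displaying molecules, yet T cells respond normally to added peptide, probably because its abundance saturates them.

My probe could likewise react so easily through the emptied film that filling the cavities costs it almost nothing. I might discard a polymer that binds well.

So a flat peak would be inconclusive. Thin cefalexin-imprinted poly(indole-3-acetic acid) blocks ferrocenedimethanol before extraction but barely afterwards, whereas ferricyanide stays hindered and reports rebinding. For my polymer that is only a suspicion. I'll record both probes on bare, coated, extracted and rebound electrodes, starting with 10 mM ferricyanide. I want an extracted current clearly below bare, and I'll choose the probe by its fractional drop and its margin over non-imprinted films.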